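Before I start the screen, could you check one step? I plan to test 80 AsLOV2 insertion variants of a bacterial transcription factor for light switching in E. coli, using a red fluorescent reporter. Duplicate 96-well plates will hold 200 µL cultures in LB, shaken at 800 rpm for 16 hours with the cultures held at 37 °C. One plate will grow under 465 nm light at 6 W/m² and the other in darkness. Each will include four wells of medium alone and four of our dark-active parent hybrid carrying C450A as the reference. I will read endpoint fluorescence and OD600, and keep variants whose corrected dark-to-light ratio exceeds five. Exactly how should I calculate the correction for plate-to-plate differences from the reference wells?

The natural correction divides each variant's dark-to-light ratio by the reference's ratio. That works only if the reference experiences the plate differences without itself responding to light.

Heating, evaporation, reporter bleaching and photochemistry in LB should affect reference and variants broadly alike, so these are what the correction can reasonably remove. Medium blanks handle background, and dividing by OD600 handles modest growth differences.

The doubtful part is whether C450A is blind to light. The mutation prevents the cysteine-flavin adduct, but the flavin remains bound and still absorbs blue light. Cysteine-free LOV domains can be photoreduced to the neutral semiquinone, which is protonated at N5 like the adduct and can trigger signaling. Although 6 W/m² is modest, 16 hours in a reducing cytoplasm, possibly short of oxygen, could let that state accumulate. This is a risk for this hybrid rather than a known response, but its own wells cannot separate switching from a plate effect. A twofold reference response would turn a true eightfold switch into 8/2 = 4, and that variant would be discarded.

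The same transcription factor without a LOV insertion avoids this ambiguity, provided it gives reporter signal well above background. Add four wells of it to each plate as the normalizing reference, keeping C450A as a comparison.

For every well, calculate S = (fluorescence − mean blank fluorescence)/(OD600 − mean blank OD600), using that plate's blanks. Calculate the plate factor as K = (mean S of the LOV-free reference in darkness)/(mean S of that reference in light). Each variant's corrected ratio is then (S in darkness/S in light)/K, and those above five are kept. The layout needs 80 + 4 + 4 + 4 = 92 wells, so it fits.

K should lie fairly near one, and confidence in this correction is high. Whether C450A will respond appreciably is uncertain, but its own corrected ratio will show that in the same run.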